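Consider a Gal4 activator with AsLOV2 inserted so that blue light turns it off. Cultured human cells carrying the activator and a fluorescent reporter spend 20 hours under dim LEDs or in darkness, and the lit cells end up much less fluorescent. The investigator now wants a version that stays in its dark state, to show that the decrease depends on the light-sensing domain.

Make Q513L first, using full-length phototropin numbering. The customary C450V blocks the flavin adduct, yet overnight it can still switch tenfold or more, as can the lit-state mimic I532E/A536E. Q513L disrupts the glutamine that relays flavin changes to the Jα helix.

Experience differs among laboratories, so verify the lock. Expose the mutant, the parent and the activator lacking AsLOV2 to the real light and dark conditions. Calculate (dark − background)/(light − background), taking background from plain cells. Require a ratio near one and output resembling the parent's in darkness, since dead proteins also ignore light.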